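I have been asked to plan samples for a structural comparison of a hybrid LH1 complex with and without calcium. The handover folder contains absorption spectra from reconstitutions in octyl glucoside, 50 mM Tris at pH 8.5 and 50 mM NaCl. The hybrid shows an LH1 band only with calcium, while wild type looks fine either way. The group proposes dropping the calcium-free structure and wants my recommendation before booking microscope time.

These traces come from whatever assembles in that particular buffer, so a missing band could reflect the buffer itself. Summing molarity times charge squared over the ions and halving gives 0.065 M. That ionic strength can erase a marginal hybrid's calcium-free assembly. Wild type tolerates salt and gives me no reassurance.

My first job is therefore a repeat near 0.02 M. Standard phosphate would take me the wrong way, to 0.12 M, and precipitate calcium. I'll weigh 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL and leave the pH alone.

With matched partners and pigment, I'll scan for B820 at 0.9%, 0.75% and 0.64% detergent. Then I'll cool three aliquots to 4 °C: one plain, one with 5 mM CaCl₂ and one with 15 mM NaCl. I'll judge LH1 against free pigment.

If calcium-free complex forms, that structure remains possible. The salt limit is only a rough guide, so I'll measure ours before choosing a grid buffer. If nothing forms, I can say only that I detected none there.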